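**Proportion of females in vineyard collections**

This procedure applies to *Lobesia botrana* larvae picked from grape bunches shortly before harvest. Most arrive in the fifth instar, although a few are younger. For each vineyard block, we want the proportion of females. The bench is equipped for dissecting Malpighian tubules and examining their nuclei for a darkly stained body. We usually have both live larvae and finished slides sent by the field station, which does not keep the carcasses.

1. **Sort the larvae by instar.** The dark body consists of W chromosome copies. It is clear in third-instar females of this species, but tiny or absent in their highly polyploid fifth-instar nuclei. Counting every negative as male would undercount females even with flawless staining.

2. **Sex late larvae by their gonads.** Find the testes or ovaries while the animal is open, or rear it and sex the pupa or adult. Neither route depends on the body being visible.

3. **Use staining for larvae near the third instar.** Their oval nuclei have lower ploidy and show the body well. Fix the tubules briefly in Carnoy fixative, then stain with 1.5% lactic acetic orcein.

4. **Include independently sexed controls at each stage.** A young control female cannot tell you what an older one should show.

5. **Read many nuclei per animal.** A consistent body means female, even when small. Absence means male only if control females of that stage reliably show one. Otherwise, enter "undetermined". In reared adult females, several fragments are normal.

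6. **Search the smaller nuclei on the station's late-instar slides.** They may retain a body, but this fallback is untested, so negatives stay undetermined.

7. **Report bounds.** With F females and U undetermined among N larvae, the sample's female fraction lies between F/N and (F+U)/N. Keep the undetermined in N, because dropping them removes males. A ratio near 1:1 does not prove the scoring correct.

8. **Correct slide counts only with your own calibration.** The stage pattern rests on qualitative observations of limited material, and no standard miss rate exists. Blindly score known animals of the same stage to obtain s, the fraction of females scoring positive. If males never score positive, F/(N × s) estimates the female fraction among animals scored by slide alone. It cannot sex individual negatives.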